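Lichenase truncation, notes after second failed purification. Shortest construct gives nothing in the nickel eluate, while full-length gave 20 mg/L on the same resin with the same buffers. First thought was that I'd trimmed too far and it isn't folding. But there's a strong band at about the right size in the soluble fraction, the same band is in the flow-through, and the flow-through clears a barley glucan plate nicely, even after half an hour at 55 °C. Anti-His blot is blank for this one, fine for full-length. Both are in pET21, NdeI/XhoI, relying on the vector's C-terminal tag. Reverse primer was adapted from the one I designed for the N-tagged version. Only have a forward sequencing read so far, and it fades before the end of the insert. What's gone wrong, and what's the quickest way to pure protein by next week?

My best bet is that I carried the stop codon over from the N-tagged reverse primer, so translation ends before the vector's His tag. The truncation itself looks fine, since it's soluble and still active after heating. A frameshift at the XhoI junction is the next possibility. Tag clipping is less likely, and a buried tag should still show on a denaturing blot.

1. Today I'll check the primer order for a stop before XhoI, check the frame through to the histidines, and send the plasmid for sequencing with the T7 terminator primer.

2. If either is wrong, I'll order a corrected reverse primer and reclone, or fix the plasmid by site-directed mutagenesis. Allowing for delivery, cloning, expression and nickel, that's about seven working days. Transforming the expression strain while sequencing is under way saves a day or two.

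3. Meanwhile, the quickest route is to purify the untagged protein from the flow-through. I'll heat small aliquots at 50, 55 and 60 °C for 20 minutes, spin, and compare the supernatants by gel and DNS assay, since plate clearing could hide a substantial loss. The bulk gets the hottest treatment that preserves activity, which should remove much of the host protein.

4. Next I'll dialyse and run ion exchange, choosing by the truncation's calculated pI: Q in 20 mM Tris at pH 8 if it's acidic, or SP in 20 mM MES at pH 6 if it's basic, eluting with 0 to 500 mM NaCl. Size exclusion can polish it if needed. That should take three or four days.

If the sequence shows an intact, in-frame tag, clipping becomes the likely explanation, and I'll move the insert into pET28 with a stop codon for an N-terminal tag.

For now, the flow-through stays cold and clearly labelled. For the final comparison with full-length, I'll use matching tags and recalculate the extinction coefficient for the shorter protein.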